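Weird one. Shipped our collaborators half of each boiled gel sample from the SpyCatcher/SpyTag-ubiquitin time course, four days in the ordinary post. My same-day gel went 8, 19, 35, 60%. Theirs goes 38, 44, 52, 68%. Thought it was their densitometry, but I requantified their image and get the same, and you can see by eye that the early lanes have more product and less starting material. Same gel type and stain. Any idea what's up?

It looks as though coupling continued in the post. The early samples had the most unreacted material and gained the most: in every tube, roughly 20 to 33% of what remained was converted. Boiling needn't permanently inactivate SpyCatcher, possibly because some refolds, and even slight activity after cooling could add up over four days. Reboiling can't undo the bond, so I'd trust your same-day gel and treat their values as upper bounds.

To confirm, boil each protein separately in your sample buffer, cool, and mix at the usual concentrations. Run some immediately, freeze some, and leave the rest on the bench for four days. Product appearing in the bench sample would settle it. If you kept your halves frozen, run those alongside. Check the buffer recipe too, since low SDS or brief heating could make this easier.

Next time, stagger the starts so all time points finish together, and run your gel straight after boiling. For shipping, stop each time point with a 50- to 100-fold excess of free SpyTag peptide over SpyCatcher, bring it to 2% SDS, and heat at 95 °C for five minutes. The peptide should soak up any SpyCatcher that recovers, though it shifts that band slightly, so quantify from the conjugate and remaining SpyTag-ubiquitin. Freeze promptly at −80 °C, ship on dry ice, and have them reheat and load straight after thawing. These precautions aren't guaranteed, so first check that an early time point reads the same fresh and after equivalent storage. Include a zero-time sample with peptide added before the partners meet, which will reveal any failure of the quench.

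If frozen shipping isn't practical, run the gels yourself and send the raw scans.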